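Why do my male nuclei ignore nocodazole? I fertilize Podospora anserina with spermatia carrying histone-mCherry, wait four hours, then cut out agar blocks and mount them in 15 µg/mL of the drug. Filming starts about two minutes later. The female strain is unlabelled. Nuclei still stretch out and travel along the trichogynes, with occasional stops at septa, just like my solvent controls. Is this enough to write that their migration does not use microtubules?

The usual approach is to borrow that budding yeast dose, about 50 µM, and assume the microtubules are gone, but in Podospora it can leave bundles that still carry nuclei. Bundles can persist even at 175 µM. Removing them immediately takes about 350 µM, so your movies are inconclusive.

Dissolve nocodazole at 10 mg/mL (33 mM) in DMSO. Using 10.5 µL per mL of final mounting medium gives 350 µM and about 1.1% DMSO, which your controls should match. A 10 mM stock would give 3.5%. Dilute it fresh and look for crystals.

Next, switch to a tubulin-GFP female and try roughly 30, 60, 120, 240 and 350 µM. The evidence is limited and other labs report mixed results, so check which dose first clears bundles within your two minutes. Judge this in trichogynes, whose bundles are thicker than those of vegetative hyphae.

At that dose, film both colours and score the fraction of nuclei migrating over entire recordings. If they arrest, test recovery after washout, since a high dose could also be toxic.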